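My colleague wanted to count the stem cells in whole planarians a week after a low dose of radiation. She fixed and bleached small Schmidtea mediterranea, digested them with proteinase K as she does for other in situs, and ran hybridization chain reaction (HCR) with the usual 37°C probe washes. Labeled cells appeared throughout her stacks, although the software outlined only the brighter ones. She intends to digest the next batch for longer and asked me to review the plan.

In whole-mount planarian HCR, getting label to a deep cell does not ensure that it is bright. Proteinase K chiefly helps access, so longer digestion is a poor bet. She should substitute DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, which substantially improves both and needs no protease. Moving her probe washes to room temperature should give about threefold more signal. She can mount in 80% glycerol, but must avoid Scale S4, which extinguishes it. As the evidence is limited, she should check deep slices, with lethally irradiated worms as negatives.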